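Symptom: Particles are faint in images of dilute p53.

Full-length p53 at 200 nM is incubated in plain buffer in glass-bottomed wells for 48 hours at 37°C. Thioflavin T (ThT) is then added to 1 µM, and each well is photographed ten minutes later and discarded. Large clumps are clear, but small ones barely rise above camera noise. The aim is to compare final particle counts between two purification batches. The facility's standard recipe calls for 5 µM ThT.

Raise the stain to the standard 5 µM in both batches, keeping staining time and exposure identical, and include a buffer-and-dye blank.

Extra ThT is a concern when it is present while dilute p53 assembles. There, 10 µM can suppress aggregation, so live imaging calls for the lowest detectable level, starting around 1 µM. These wells complete their 48 hours before receiving any dye, so it cannot have influenced that growth. No test for growth inhibition is needed. Count the particles as usual, using one threshold throughout.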